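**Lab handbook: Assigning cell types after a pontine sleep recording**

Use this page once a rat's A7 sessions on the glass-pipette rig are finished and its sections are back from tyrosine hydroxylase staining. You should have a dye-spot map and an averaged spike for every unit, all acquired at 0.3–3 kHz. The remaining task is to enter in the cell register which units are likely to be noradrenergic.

1. Divide onset-to-trough time (D3) by the time from onset to the post-peak zero crossing (D2), with the peak upright. This exposes a disproportionately late trough, whereas raw widths overlap between cell types.
2. Shortlist ratios above about 1.7, even without a notch, because putative noradrenergic spikes often lack one.
3. Adjust that lightly tested cutoff to your histogram's gap, blind to sleep-wake firing. If no gap exists, leave the units unsplit.
4. Register shortlisted cells as putative noradrenergic only at sites among stained neurons, because other cells can have late troughs too.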